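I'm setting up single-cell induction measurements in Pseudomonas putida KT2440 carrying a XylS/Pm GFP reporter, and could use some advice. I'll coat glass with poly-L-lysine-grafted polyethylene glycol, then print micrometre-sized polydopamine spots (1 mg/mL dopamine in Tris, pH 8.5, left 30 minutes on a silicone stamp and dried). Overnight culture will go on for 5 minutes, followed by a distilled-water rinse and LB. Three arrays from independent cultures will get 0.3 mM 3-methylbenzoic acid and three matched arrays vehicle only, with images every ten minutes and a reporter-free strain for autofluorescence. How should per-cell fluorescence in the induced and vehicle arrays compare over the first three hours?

The response depends on attached cells being able to make protein, so I would first consider whether the mounting harms them. Strongly cationic surfaces can damage membranes, and polymerising dopamine generates reactive quinones and peroxide. Here, though, the polylysine lies beneath a PEG brush, and the dopamine has reacted and dried before cells arrive. Each cell touches only a small patch of a generally well-tolerated adhesive. A brief distilled-water rinse is also mild for stationary-phase P. putida, especially with LB following immediately. Most cells would have to be disabled to erase the induction, and I would expect only a small minority to be affected. Elongation and division in your images will confirm their health.

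The other consideration is timing. Overnight cells need to resume growth, and GFP must accumulate and mature. That should delay the signal by tens of minutes, whereas hiding it would take a lag of hours, which is unlikely in fresh LB near 30 °C. The inducer enters without a dedicated transporter, 0.3 mM is an effective and well-tolerated concentration for XylS, and KT2440 lacks the TOL plasmid pathway that would let it grow on this compound.

You should therefore see the induced arrays become clearly brighter than the vehicle arrays. They will start alike, probably begin to separate at roughly 30 to 60 minutes, and reach a difference of severalfold or more by two to three hours, depending on reporter copy number and GFP variant. Vehicle cells should stay near their low starting level, at or a little above the reporter-free strain because Pm leaks slightly. Expect induced cells to vary in onset and brightness, with a few remaining dim. Compare background-subtracted mean intensity per cell, so that growth and accumulating daughters on a spot aren't counted as induction.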